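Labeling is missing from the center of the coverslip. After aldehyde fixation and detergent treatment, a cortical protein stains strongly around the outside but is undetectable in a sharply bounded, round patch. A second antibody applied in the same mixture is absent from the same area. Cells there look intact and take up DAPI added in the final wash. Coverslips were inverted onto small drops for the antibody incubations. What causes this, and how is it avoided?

The likeliest cause is an air bubble trapped under the coverslip during an antibody incubation. It keeps both antibodies off a round, sharply bounded patch, while DAPI reaches those cells later in the larger wash volume.

To avoid it, use a more generous drop on fresh Parafilm, about 40 to 50 µl for a 12 or 13 mm coverslip or 100 to 150 µl for a 22 mm one. Spin the antibody mixture briefly and pipette only to the first stop, since solutions containing protein and detergent foam easily. Touch one edge of the coverslip to the drop and lower it slowly with forceps. Then look through the glass under a lamp. If you see a bubble, float the coverslip up with buffer and lay it on a fresh drop. Do this for both primary and secondary incubations, and use a humid chamber.

Less likely, the drop was so small that the center rested against the support, starving it of antibody. This usually gives a more gradual boundary or some squashed cells, and a larger drop on flat Parafilm fixes it too. Local drying, typically from aspirating over the center, is also possible, though it tends to leave distorted cells and a bright rim of background. Aspirate from the edge and handle one coverslip at a time.

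The quickest check is to stain one coverslip on a larger, visibly bubble-free drop and another face up in a well, fully covered with antibody. If both stain evenly, the problem is solved. If only the face-up one does, adopt that method. If both retain the patch, check that the center stays submerged during permeabilization and washes.

You can often rescue the existing coverslip by soaking it off in PBS and repeating both antibody incubations, though I'd quantify only from evenly stained fresh samples.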